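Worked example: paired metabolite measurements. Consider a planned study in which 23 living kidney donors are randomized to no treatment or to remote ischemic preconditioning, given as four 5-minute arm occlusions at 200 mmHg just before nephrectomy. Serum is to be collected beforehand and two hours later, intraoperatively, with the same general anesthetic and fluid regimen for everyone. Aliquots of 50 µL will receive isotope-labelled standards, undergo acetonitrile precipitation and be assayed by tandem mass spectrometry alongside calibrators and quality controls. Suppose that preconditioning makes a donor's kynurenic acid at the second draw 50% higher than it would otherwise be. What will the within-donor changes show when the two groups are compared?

Your second sample carries the effects of anesthetic, fluids and surgery as well as the cuff. Fluids dilute albumin and the kynurenic acid bound to it, surgical stress can alter tryptophan metabolism, and losing a kidney reduces clearance. These could move everyone's concentration appreciably, but they apply to both randomized groups. To erase the contrast, they would have to lower preconditioned donors by a third relative to controls, and nothing suggests that. Anesthesia blocking the response is also no concern under your premise, since the 50% is the effect present at that draw.

At the bench, precipitation could leave some analyte with the protein, and anesthetic drugs or tube additives could suppress ionization. Acetonitrile releases albumin-bound kynurenic acid well, however, and a matching labelled standard added beforehand corrects for losses and suppression. Any residual error should be small and shared between groups.

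You should therefore see a more positive within-donor change with preconditioning, with after-to-before ratios averaging about 1.5 times those of controls. For illustration, if controls fall to 0.8 of baseline, treated donors will reach about 1.2, and if controls rise to 1.2, they will reach about 1.8. Comparing log ratios between groups estimates that effect directly.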